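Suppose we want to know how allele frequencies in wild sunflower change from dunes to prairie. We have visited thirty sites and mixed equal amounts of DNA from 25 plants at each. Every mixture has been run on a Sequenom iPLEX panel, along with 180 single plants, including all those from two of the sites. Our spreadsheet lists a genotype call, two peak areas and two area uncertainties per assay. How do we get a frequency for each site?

Most people would divide the B area by the total area, perhaps adjusting so that heterozygotes read one half. But think about an AA plant. Its B peak should be empty, yet the software often awards it a little area, probably from baseline noise. The weaker the real peak, the further that plant drifts toward the heterozygotes.

So here is the line to write down. Subtract each peak's uncertainty from its area before forming any proportion:

x = area_A − uncertainty_A

y = area_B − uncertainty_B

A false peak can lose most of its area this way, while a heterozygote's two substantial peaks keep nearly the same balance. Do this for plants and mixtures alike.

If x + y is below about 3, call the assay missing. Look through uncalled assays to adjust that threshold, keeping those with enough signal. Set any remaining negatives to zero, and calculate p = atan2(y, x)/(π/2) in radians. The angle has no proven advantage over a simple ratio, so it is the subtraction you should remember.

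Next, at every SNP, find the mean and standard deviation of p for the called AA, AB and BB plants. Plot sqrt(x² + y²) against p, with and without subtraction, and see whether the homozygotes draw together. You need to look, because the evidence is limited to cluster plots, and a clean panel may gain little.

Now for the second big idea. Assign frequencies of 0, 0.5 and 1 to those three means, and read each mixture off the straight lines joining them, clamping beyond the ends. Why all three? If BB plants average 0.78, a site fixed for B also reads about 0.78. Centring the heterozygotes would leave you reporting diversity that does not exist.

Finally, compare your two fully genotyped sites with their mixtures. Watch the rare alleles, since subtraction could erase a faint but real peak.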